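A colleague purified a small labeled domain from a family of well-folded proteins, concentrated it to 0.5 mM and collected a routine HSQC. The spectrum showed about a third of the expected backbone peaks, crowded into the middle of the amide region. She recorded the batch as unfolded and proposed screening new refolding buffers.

Her verdict is premature, because a folded domain that aggregates can lose its dispersed peaks to broadening while its floppy segments stay visible. Before screening, she should take an aliquot down to about 20 μM, acquire much longer, and add CHAPS gradually to about 10 mM at unchanged pH and temperature. If many dispersed peaks appear, the batch is probably folded and worth keeping. Detergent may interfere with binding, so she should also test interactions without it, watching a labeled partner for weakened or shifted peaks as unlabeled domain is added.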